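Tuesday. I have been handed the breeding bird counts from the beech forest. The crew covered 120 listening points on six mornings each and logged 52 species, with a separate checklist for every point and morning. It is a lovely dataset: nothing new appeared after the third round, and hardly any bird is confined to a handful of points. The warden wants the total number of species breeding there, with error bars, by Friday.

My instinct says data this good will converge easily, but for richness I should expect the opposite. I'll be fitting a data-augmented occupancy model in JAGS, with Beta(0.001, 1) on inclusion and normal priors of SD 2.25 on the logit community means. In that setup, the worst R-hat for N, from above 1.5 to infinite, belongs to nearly complete surveys, whose inclusion indicators barely move. Perhaps that is because an included species can only switch off while occupying no sampled point, though that explanation is untested.

So today I'll run a pilot, draw occupancy ψ and detection p from its community distributions, and average [1 − ψ(1 − (1 − p)^6)]^120. I expect almost no birds missed. Anything over about 15–20% would instead suggest well-behaved chains and a vague, probably overstated total.

Assuming I'm right, I won't stake Friday on a longer run. I'll launch chains with none, half and all of the unseen species switched on, judge the hyperparameters by their own R-hats, and look at every N trace. A flat line at 52 doesn't prove certainty. If chains stay stuck, the warden hears that alongside the number.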